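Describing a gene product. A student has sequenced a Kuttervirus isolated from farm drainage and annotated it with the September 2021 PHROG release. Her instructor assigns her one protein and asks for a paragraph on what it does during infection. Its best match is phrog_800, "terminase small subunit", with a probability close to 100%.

That score establishes family membership, but the family's name is probably wrong. Before writing, she should look for a second small terminase, read the neighboring genes and search the protein's profile against pdb70, checking coverage. In Kuttervirus, the usual terminase pair lies far away, this gene sits among nucleotide metabolism genes, and its product matches deoxynucleoside kinase structures. Together these findings outweigh any family score. She should describe a putative deoxynucleoside kinase that helps supply DNA building blocks, record the original label and release, and state that the activity is inferred.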